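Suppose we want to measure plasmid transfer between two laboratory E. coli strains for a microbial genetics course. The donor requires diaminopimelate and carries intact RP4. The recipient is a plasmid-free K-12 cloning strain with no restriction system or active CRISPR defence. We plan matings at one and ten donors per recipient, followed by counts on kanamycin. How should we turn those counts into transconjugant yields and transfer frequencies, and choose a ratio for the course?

The calculation follows from what each plate allows to grow. Without diaminopimelate, donors form no colonies, so plain LB counts all recoverable recipients, R. Adding kanamycin counts only those carrying the plasmid, T. The transfer frequency is then f = T/R, and the yield is T = f × R.

This shows when frequency could mislead. If adding donors made R collapse, f could look healthy while T fell. That happens in E. coli with ordinary RP4-mobilised suicide vectors, which expose recipients to the transfer machinery without supplying entry exclusion. Such vectors benefit from added trbK.

Here the transferred plasmid is intact RP4, which already carries trbK. The recipient has no defences to destroy it, so the plasmid establishes and protects its new host. Nothing needs adding, and the usual procedure holds.

1. Grow both strains, giving the donor diaminopimelate and kanamycin, and wash away the antibiotic.
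2. Mix a fixed number of recipients with an equal or tenfold number of donors. Prepare each strain alone as a control.
3. Spot the mixtures on LB agar containing diaminopimelate, and incubate them at 30°C for the same time, such as 5 hours.
4. Resuspend each spot in a volume V, wash out the supplement while keeping that volume, and make serial dilutions.
5. Spread a volume v on unsupplemented LB with and without kanamycin. Neither control strain should grow on the kanamycin plates.
6. For a plate with C colonies at dilution factor d, the number per mating is C × d × V/v. Apply this to the two media to obtain T and R, then divide to obtain f.

New transconjugants can divide and pass RP4 on, so f describes the final share of plasmid carriers and does not count individual transfers. Report T and f for both ratios, and run the course with unmodified RP4 at the lower ratio if it supplies enough colonies.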